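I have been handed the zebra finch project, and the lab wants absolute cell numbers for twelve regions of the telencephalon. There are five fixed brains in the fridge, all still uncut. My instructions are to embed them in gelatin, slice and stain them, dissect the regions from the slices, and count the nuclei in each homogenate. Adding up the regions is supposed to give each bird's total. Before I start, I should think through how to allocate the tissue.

Sliced and microdissected tissue can yield fewer nuclei than intact tissue, even with no washes and every visible scrap collected. In mouse cortex, a quarter or more can go missing, calling for a correction near 1.4. Finches need their own factor, so I will leave one hemisphere per bird unsliced and count its telencephalon whole, matching the boundaries between sides. I will divide that total by the bird's regional sum and multiply each region by the result before averaging. This assumes symmetric hemispheres and the same proportional loss everywhere.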